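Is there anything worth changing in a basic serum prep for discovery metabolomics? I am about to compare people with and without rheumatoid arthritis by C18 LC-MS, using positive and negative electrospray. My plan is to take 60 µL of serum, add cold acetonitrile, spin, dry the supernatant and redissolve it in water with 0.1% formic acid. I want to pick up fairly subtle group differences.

Yes, acidify the serum itself to 1% formic acid first. Vortex your 60 µL with 6.7 µL of 10% stock, keep it briefly on ice, then precipitate with about 270 µL of cold acetonitrile. This tends to boost both ion modes and improve precision mainly in positive, possibly by freeing metabolites from proteins. Using 0.1% is too little, and acid at reconstitution comes too late at any strength, because the pellet is already gone. The finding rests on one laboratory's work, so check signal and CVs on five pooled replicates with and without it.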